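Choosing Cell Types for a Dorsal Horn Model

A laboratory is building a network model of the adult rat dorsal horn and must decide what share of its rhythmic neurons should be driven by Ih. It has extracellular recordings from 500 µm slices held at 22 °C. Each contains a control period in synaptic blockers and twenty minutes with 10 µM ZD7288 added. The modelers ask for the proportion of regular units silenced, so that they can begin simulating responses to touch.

Such proportions come from sorting neurons by their firing at one moment during a developing block. In thick adult slices at room temperature, ZD7288 may need 70–90 minutes to remove nearly all Ih. Sorting at twenty minutes can therefore label dependent cells resistant and leave the model with too few Ih-driven neurons. No established correction factor repairs this, so new recordings are needed.

Maintain synaptic blockade, apply ZD7288 for 90 minutes, and divide the rate during exposure minutes 85–90 by that in the five minutes before application. Select regular units, whose interval standard deviation divided by the mean is below 0.5, using burst onsets for bursting cells. The share with rate ratios of 0.20 or less is the model's input. Matched vehicle recordings and waveform tracking guard against counting rundown or lost units.

Because the timing is thinly supported, confirm it by voltage-clamping Ih at matching depth, temperature and flow, finding when 1 − I(t)/I(baseline) plateaus near completion. Vary the resulting share in simulations, since long exposures can also affect other channels.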